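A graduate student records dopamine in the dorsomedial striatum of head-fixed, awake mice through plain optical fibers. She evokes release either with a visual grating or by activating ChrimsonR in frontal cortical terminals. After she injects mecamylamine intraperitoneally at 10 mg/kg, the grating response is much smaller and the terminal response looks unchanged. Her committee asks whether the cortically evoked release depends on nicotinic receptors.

**1. Can she answer that it does not?**

No. Systemic mecamylamine can produce this pattern even when much of the optogenetic response is sensitive to the drug given locally. The grating validates the dose only for sensory responses. Raising the dose is limited by peripheral effects, and there is no assurance that gentler stimulation would expose a block.

**2. What experiment should she run?**

She should infuse the antagonist where she records, using an optofluid cannula that joins a fiber to a drug channel. This means a new cohort, unless she can add infusion access to her present mice.

She makes fresh mecamylamine at 2 µg/µL in sterile saline, filters it, and loads a 10 µL gas-tight syringe on a pump. For about 7.5 minutes she stimulates every 30 seconds, using 10 ms pulses of 625 nm light at 5.5 mW, delivered alone or in 20 Hz trains of three and ten. She then infuses at 0.06 µL/min and repeats the recording after about 10 minutes, when 1.2 µg has entered. The same mice receive saline identically on separate, counterbalanced days.

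She measures peaks within two seconds of stimulation. Any z-scoring uses a single mean and standard deviation across both recordings. For each pulse number, she computes 100 × post-infusion peak / baseline peak and compares drug with saline within mice.

**3. What should she expect, and what could she conclude?**

Roughly two fifths of the response should be left, although these settings have little validation and may need adjusting. A larger loss with drug than with saline supports local nicotinic involvement. However, the solution is about 10 mM and could block NMDA receptors, so she should verify that evoked acetylcholine or cholinergic interneuron calcium signals survive. Residual dopamine might come from incomplete block, midbrain collaterals or muscarinic signaling. Her conclusion would not automatically cover other regions, or spontaneous and reward-driven release.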